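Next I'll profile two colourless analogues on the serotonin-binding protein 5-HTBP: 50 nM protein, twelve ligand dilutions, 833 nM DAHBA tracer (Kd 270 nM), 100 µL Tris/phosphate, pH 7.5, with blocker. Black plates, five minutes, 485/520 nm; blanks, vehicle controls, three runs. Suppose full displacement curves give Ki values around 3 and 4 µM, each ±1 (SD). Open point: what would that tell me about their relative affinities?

The tracer is at about 3.1 times its Kd, so these Ki values correspond to IC50 values near 12 and 16 µM. At 50 nM, the protein barely depletes either competitor, and colourless compounds should not appreciably absorb at 485 or 520 nm.

The blocker or plate could sequester one analogue more than the other, making it look weaker. Concealing a severalfold difference would require removing most of one compound while sparing its close relative, and nothing given suggests that. Tris, being an amine, might compete weakly for the site, but it would scale both Ki values equally and cancel in their ratio. Five minutes is also a short incubation, yet small ligands in this affinity range usually exchange within seconds, so incomplete equilibration is unlikely.

The result would mean that both analogues bind with similar, low-micromolar affinity, and that the assay has not ranked them. With three runs each, the 1 µM difference has a standard error of about 0.8 µM and a 95% interval of roughly −1.3 to +3.3 µM. Equal affinity fits the data, as does an advantage of up to about twofold for the 3 µM compound, whereas a large difference does not.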